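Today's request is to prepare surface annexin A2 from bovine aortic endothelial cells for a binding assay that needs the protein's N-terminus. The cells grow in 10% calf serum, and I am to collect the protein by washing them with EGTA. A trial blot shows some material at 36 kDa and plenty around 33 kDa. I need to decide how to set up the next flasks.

Blocking only plasmin would probably cost me the N-terminus anyway. In endothelial cultures, a chymotrypsin-like enzyme, likely from serum, can generate most of the 33 kDa form, while plasmin yields a near-identical fragment. Whichever I leave active will keep clipping. My flasks will get both 0.66 µM α2-antiplasmin and freshly added 30 µM chymostatin at the outset. Support comes from just one endothelial line, so I will first compare neither, each and both in my bovine cells, using a C-terminal antibody and looking for only faint signal under 36 kDa.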